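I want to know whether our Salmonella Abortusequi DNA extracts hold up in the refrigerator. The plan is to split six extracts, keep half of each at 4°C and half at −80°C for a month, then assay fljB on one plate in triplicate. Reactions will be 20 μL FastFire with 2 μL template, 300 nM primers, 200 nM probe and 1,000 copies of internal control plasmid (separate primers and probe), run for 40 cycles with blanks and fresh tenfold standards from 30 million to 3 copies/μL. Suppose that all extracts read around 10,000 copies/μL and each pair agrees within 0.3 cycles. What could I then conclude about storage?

I'll follow the DNA from the split onwards. At 4°C it could be cut by residual nucleases or stick to the tube, and either would reduce the amplifiable copies reaching the well, which is what this comparison measures. The frozen half could lose some on thawing and mask a refrigerator loss, but a single thaw rarely costs much, and it would have to match that loss across all six pairs.

Next, 2 μL delivers about 20,000 copies to each reaction, comfortably within the standards. Could the internal control compete enough to hide a difference? It starts twentyfold lower and has its own primers and probe, so fljB should cross threshold roughly four cycles earlier, before shared reagents become limiting. Any small effect would also apply to both halves. Competition might matter near three copies per microlitre, but hardly here.

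Finally, the signal counts only intact copies of a short target. Long DNA could be broken in many places while leaving that stretch untouched, which limits the conclusion to this kind of assay.

I would conclude that these extracts hold up for a month at 4°C about as well as at −80°C for fljB qPCR. At near-ideal efficiency, 0.3 cycles is about a 1.23-fold difference, so any extra loss in the refrigerator was no more than roughly 20%. That supports refrigerating similarly prepared extracts at around 10,000 copies/μL for a month, without establishing the same for very dilute extracts, longer storage or long-read sequencing.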